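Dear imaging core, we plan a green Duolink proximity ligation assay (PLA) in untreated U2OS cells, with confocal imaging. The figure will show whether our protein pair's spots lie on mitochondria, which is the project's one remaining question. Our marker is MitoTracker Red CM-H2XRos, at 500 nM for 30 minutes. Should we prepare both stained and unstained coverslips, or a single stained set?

Two labelling procedures will share the same cells, so it is fair to ask whether one compromises the other. That matters when it changes the quantity you intend to report. This dye can reduce the number of PLA spots, for reasons not yet known, and anyone reporting spots per cell should therefore count on coverslips without it.

Your figure, however, reports position. The loading you propose should still leave enough spots to see where they lie, and an unstained set would have no mitochondrial outline to compare them with.

Use the single stained set, with your usual negative controls. Load the cells alive, fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and run the PLA. Then overlay spots and mitochondria in single optical planes, because projections can create false overlap.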